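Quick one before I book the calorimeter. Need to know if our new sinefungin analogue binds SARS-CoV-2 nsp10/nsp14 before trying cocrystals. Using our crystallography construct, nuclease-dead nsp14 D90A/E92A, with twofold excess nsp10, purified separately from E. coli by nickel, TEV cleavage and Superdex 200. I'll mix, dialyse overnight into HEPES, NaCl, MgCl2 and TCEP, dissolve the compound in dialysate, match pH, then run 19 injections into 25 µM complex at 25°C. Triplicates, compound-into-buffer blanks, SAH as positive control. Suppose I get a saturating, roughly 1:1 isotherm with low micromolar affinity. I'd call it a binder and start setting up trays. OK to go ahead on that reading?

What could give a clean, saturating isotherm if the analogue didn't bind the complex? Buffer mismatch and dilution heat are the usual candidates, but dissolving in dialysate, matching pH and running compound blanks address both. Proton exchange with HEPES could alter the measured enthalpy, though that heat would still arise from binding.

The excess nsp10 deserves a thought, because a buffer blank cannot reveal binding to it. There will be roughly 25 µM free nsp10, so such binding could even look 1:1. However, nsp10 has no recognised SAM pocket, whereas nsp14 has one that accepts sinefungin. A low micromolar site available only on free nsp10 seems remote. Heat from shifting the nsp10/nsp14 equilibrium should also be minor, since the injections dilute the cell only modestly and the methyltransferase site doesn't depend on nsp10.

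I also wonder whether the mutant could mislead you. D90A/E92A disrupts catalytic metal binding in the exonuclease domain, well away from the SAM pocket. It is also the construct you will crystallise, so it is the right one for this decision. Cofactor carried over from E. coli should largely be lost during gel filtration and dialysis, and any remainder would tend to weaken apparent binding rather than invent it. SAH will show whether the pocket is available.

As for concentration, a dissociation constant of 1 to 5 µM gives a c value of roughly 5 to 25, enough to define the curve. The result wouldn't prove where the compound sits, or guarantee crystals, but you are claiming neither.

I would go ahead as planned. Given that isotherm and well-behaved controls, I am confident the risk of a false binder is low, and setting up trays is the sensible next step.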